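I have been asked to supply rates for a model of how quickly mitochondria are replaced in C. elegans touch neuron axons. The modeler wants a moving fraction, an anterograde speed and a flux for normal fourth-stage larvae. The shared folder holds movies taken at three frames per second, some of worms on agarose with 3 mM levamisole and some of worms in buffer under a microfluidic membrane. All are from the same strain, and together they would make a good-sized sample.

I can't pool these. Levamisole roughly doubles the moving fraction in these neurons while lowering anterograde speed by about a quarter. My inputs would be biased in opposite directions, so no single correction would rescue them. More encounters between moving and stationary mitochondria could also inflate turnover. The model should get drug-free values.

I'll fix the axonal region and movie length, count movement as at least 0.6 μm over five frames, and check that jitter stays below that and faint movers are visible. For each animal, the fraction is movers divided by total. Flux per hour per 100 μm is 100 × movers / (hours × micrometers observed). I'll split speed and flux by direction.

The evidence for the drug effect is narrow, so I'll request stage-matched worms under membrane alone, drug alone and both, about 15 each, at constant device pressure. I'll compare fractions by ANOVA with corrected pairwise tests. If the combined group resembles drug alone, levamisole explains the gap. I must also tell the modeler that restrained worms may differ from crawling ones.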